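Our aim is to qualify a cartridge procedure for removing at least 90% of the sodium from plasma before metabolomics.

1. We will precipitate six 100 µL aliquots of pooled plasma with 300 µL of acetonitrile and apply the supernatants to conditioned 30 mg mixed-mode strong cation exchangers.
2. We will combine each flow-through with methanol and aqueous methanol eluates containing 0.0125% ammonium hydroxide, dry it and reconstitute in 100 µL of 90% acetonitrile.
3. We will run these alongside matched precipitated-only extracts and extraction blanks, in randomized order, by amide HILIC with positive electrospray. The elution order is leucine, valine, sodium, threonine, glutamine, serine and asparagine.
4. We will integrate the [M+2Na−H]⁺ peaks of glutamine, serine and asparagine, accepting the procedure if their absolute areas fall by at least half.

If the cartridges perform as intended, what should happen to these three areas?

The elution order is what stops me. Glutamine, serine and asparagine all emerge after sodium, with threonine in between. Their adducts form in the electrospray from whatever sodium arrives at that moment, so the column has already separated them from most of the sodium I want to measure. What remains could be the tail of the plasma peak, or background from glass, solvents and tubing, which the cartridge cannot touch.

If the tail dominates, cleanup could lower these areas. If background dominates, they should barely move, and they could rise as ion suppression eases. I also wonder where the residual sodium will elute. A heavily overloaded peak often comes out early and moves later as the load falls, so a smaller sodium peak could sit closer to these three amino acids. Even complete success need not halve their adducts.

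Could the cartridge simply run out of capacity? Each aliquot holds about 14 µmol of sodium, and at a typical 1 mmol per gram the bed offers about 30 µmol of sites, so gross overload seems unlikely. Nor do I expect such dilute ammonia to wash much sodium back off. Randomization deals with instrument drift.

The amino acids are less secure. A sorbent in its acid form releases protons as it captures sodium, which can protonate amino acids and hold them on the bed. Pooling the fractions rescues anything that passes through, but the eluents supply only a few micromoles of ammonia per milliliter and may not release what binds. Some material may also fail to redissolve in 90% acetonitrile. Either loss would shrink all three areas and pass the procedure for the wrong reason, and extraction blanks would not reveal it.

So I would not predict a fall from a cartridge that removes sodium and recovers the metabolites. My expectation is that the areas stay similar or rise, though I am only moderately sure of the direction. I am confident that they cannot certify 90% removal. I would replace step 4 with direct sodium measurement in treated and precipitated-only extracts, by flame photometry or ICP, and accept at 10% remaining or less. My one added check would be amino acid recovery, using labeled standards spiked before versus after the cartridge.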